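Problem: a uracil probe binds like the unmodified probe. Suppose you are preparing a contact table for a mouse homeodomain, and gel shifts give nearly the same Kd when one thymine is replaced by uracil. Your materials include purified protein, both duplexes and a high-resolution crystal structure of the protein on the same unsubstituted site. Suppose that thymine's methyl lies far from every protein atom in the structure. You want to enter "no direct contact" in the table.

The entry is justified, and the matching affinities are no sign of a fault.

Trouble arises when an unchanged uracil Kd is the only ground for dismissing a methyl. With purified phage 933W repressor, at one operator position, uracil leaves affinity almost unchanged while the bound DNase I footprint changes sharply. A methyl on cytosine at that position also tightens binding about fivefold or more. A claim resting on uracil alone therefore calls for a comparison of C:G with 5-methyl-C:G, and footprints of free and bound DNA are a way to look for an altered complex.

Here, you have an experimental structure of the native complex on the same site. It shows where the methyl sits relative to the protein, and that evidence holds whatever the uracil complex does. Proceed in the ordinary way.

1. Fit the thymine and uracil titrations, run under the same conditions, with the same binding model. Record each Kd and its uncertainty.

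2. Divide the uracil Kd by the thymine Kd. Describe a ratio near one as little net effect on affinity.

3. From the coordinates, record the distance between the methyl carbon and the nearest protein atom. Give the structure's identifier and resolution with it.

4. Cite the structure as the basis for the contact assignment, and place the binding result beside it. Suitable wording is: "The methyl makes no direct protein contact in the native structure, and replacing this thymine with uracil has little net effect on affinity."

5. Keep the statement about direct contact, which is what the table records. Effects of a methyl on stacking or DNA shape are a separate question.

No additional duplexes or footprints are needed for this claim. Enter "no direct contact" and move to the next position.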